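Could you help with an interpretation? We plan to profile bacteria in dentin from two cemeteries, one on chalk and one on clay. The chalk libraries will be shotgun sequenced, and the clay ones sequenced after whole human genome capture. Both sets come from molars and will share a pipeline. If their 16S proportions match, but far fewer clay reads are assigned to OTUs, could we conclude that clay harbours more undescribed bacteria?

No, because your groups differ in preparation as well as origin. A preparation can leave a loose count of candidates intact while changing how many survive strict identification, and the loss then looks like a property of the samples.

Here the clay would be credited with novelty that capture alone could mimic. Whole human genome capture can roughly halve OTU assignment in calculus, despite a steady 16S proportion, and dentin fares worse. Provisionally, expect 0.15 to 0.3 of its shotgun rate. The cause is unknown.

Sequence several clay libraries before and after capture, process them identically, and record 16S proportion and assignment rate separately. Calculus keeps similar phylum proportions, but captured dentin may leave too few reads to profile, so compare the cemeteries using uncaptured libraries from both.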